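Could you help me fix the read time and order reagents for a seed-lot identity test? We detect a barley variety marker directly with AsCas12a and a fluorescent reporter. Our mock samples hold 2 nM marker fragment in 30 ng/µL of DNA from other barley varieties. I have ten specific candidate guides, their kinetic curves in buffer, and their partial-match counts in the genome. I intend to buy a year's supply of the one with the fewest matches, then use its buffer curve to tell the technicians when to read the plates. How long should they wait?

Hold the order, reselect the guide by seed composition, and set the read time from curves measured in barley DNA.

Cas12a loses time at decoys, which are sites with both a PAM and a matching seed. The loss depends on how long each visit lasts as well as how many sites there are, so guides with equal counts can be slowed by severalfold different amounts. Minimizing counts also favors GC-rich seeds in AT-rich DNA, which can give you a more inhibited guide.

1. Write out each guide's first eight spacer bases next to the PAM, using the guide strand. Calculate their purine, GC and uracil fractions. Whole-spacer GC hides these features.
2. Put seeds with roughly five or more purines first, then favor low GC. This ranking is the most important change to your plan.
3. Set aside pyrimidine-rich seeds, especially uracil-rich ones, which tend to suffer most. Low GC should come mainly from adenine.
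4. Consult your counts as an additional consideration, particularly for seeds matching barley's abundant repeats.
5. Run the leading guides in triplicate with 2 nM target, with and without 30 ng/µL background. Include no-target controls for both conditions.
6. Subtract those controls and find the time to half of the plateau fluorescence. Calculate r = (half-time with background) / (half-time without background). A value near one indicates a robust guide.
7. Buy the guide with the shortest half-time in background, even if another has a smaller r or wins in buffer.
8. Choose a read time at which that guide's weakest required positive clearly separates from negatives in barley DNA.

The composition rules come from a small set of AsCas12a guides in synthetic random DNA, and exceptions occur. They rank candidates but cannot predict minutes. Biased genomes and much scarcer targets are untested, so repeat the measurement if real lots contain less marker.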